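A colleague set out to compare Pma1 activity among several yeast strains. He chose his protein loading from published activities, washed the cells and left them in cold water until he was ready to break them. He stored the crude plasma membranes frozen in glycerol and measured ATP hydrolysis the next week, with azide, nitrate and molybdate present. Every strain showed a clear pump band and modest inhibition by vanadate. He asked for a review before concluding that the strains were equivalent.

The conclusion is unsupported, because these membranes may have no measurable Pma1 activity. Waiting in water starves cells, which costs roughly 80% of the activity in an hour. Frozen storage costs about half on its own, even with glycerol. Together they can sink the pump into the noise, and neither published rates nor gel bands would warn him. Vanadate hides the problem by also inhibiting oligomycin-sensitive ATPases that escape his three other inhibitors.

He should repeat the work as follows.

1. Above all, harvest without starvation and assay the membranes the day they are made. Reserve separate portions for protein determination and gels before freezing anything.

2. Set up replicate wells with no inhibitor, with 400 µM vanadate and with 40 µM oligomycin. Fresh membranes from an unstarved reference strain provide the positive control.

3. Predict the yield from nmol phosphate = specific activity × mg protein × minutes. A round planning value of 100 nmol/min/mg gives 60 nmol from 10 µg in 60 minutes at 30 °C. Use standards spanning 0–100 nmol, with several below 10 for weak samples.

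4. Compute Pma1 as (total rate − rate in vanadate) − (total rate − rate in oligomycin). Check the genotypes first, because an oligomycin-resistant transporter variant would be counted as pump activity.

5. Pilot the stored material before using more of it. Where the corrected signal falls within the spread of replicates, report it as undetectable and replace the preparation. A longer reaction accumulates background too, and an undetectable result does not prove complete inactivation.

The expected losses are rough guides drawn from limited evidence, and they do not distinguish freezing damage from time in storage. Purified membranes, storage at −80 °C or an assay near pH 6 may give considerably more activity. He can settle this for his system by testing one preparation both fresh and thawed.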